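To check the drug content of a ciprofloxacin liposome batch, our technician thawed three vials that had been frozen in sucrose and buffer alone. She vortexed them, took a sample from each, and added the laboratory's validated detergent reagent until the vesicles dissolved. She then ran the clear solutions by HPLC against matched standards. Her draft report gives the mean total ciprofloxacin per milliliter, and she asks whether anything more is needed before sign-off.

Most people would read the concentrations from the calibration line, correct for dilution, and average the vials. That is the right treatment here.

Seeing surfactant and frozen liposomes in one procedure does justify checking the order of the steps. When surfactant is present during freezing, sucrose is no guarantee of protection: polysorbate 80 agglomerates the lipid, although polysorbate 20 and Brij 30 do not. Even the compatible pair mainly create an initial pool of free drug, while the crystallized remainder releases at approximately half its unfrozen rate. Such preparations need a test freeze and separate measures of burst and rate.

Her vials, however, were frozen in sucrose and buffer alone. The detergent arrived after thawing, with the purpose of dissolving the vesicles, so its compatibility with freezing is irrelevant. She is also measuring total drug in a fully dissolved sample, which does not depend on how quickly intact vesicles would have released it.

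She should confirm the usual calibration and replicate criteria, report the mean with its spread, and submit the result for sign-off.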